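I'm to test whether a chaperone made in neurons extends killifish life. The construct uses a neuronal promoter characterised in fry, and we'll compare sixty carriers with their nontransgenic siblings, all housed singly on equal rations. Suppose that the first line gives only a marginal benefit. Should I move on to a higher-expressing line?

Unequal feeding is the obvious objection, but single housing and fixed rations deal with it.

I'm less comfortable that the promoter's reputation comes entirely from youngsters. A marker taken into new territory can pick up unexpected cells, as dendritic-cell markers pick up macrophages in mouse colon and lend their properties to the wrong type. If old fish express my construct elsewhere, a stronger line might work better through that organ, and I'd credit the brain.

Worms give me reason to look: their neuronal *rab-3* transgenes can express in intestine from about adult day 5, which makes lifespan effects ambiguous. I don't know that fish do anything similar. Before another survival run, I'll survey transgene expression across organs in young, middle-aged and old carriers of both lines, with an independent neuronal stain. I'll name neurons only if expression stays there.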